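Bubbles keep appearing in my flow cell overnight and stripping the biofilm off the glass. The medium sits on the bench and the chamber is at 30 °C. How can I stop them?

Your medium is most likely releasing dissolved air as it warms to 30 °C. Keep the reservoir at 32 to 35 °C with a sterile vent filter, and let it equilibrate for several hours before starting.

If bubbles persist, where they first appear tells you what to change:

- Bubbles before the pump suggest a leaking connector or blocked vent, so tighten fittings and replace wet filters.
- Bubbles arising in the chamber suggest low pressure. Push medium through with the pump upstream, and raise the waste outlet 10 to 20 cm above the chamber.

Fit a bubble trap just before the inlet, inside the warm zone, to catch any strays. An upright syringe barrel, partly filled and sealed, works well. Try one night with sterile medium before risking another biofilm.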